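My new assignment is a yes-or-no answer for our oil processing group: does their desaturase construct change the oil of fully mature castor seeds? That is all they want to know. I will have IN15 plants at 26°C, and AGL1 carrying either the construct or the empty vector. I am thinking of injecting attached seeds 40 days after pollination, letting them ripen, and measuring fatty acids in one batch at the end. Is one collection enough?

I would want several collections if I were asking whether the enzyme is active at all. With LfKCS under the glycinin promoter, a trace fatty acid can climb severalfold five days after injection and be back at control levels by day 20. Someone who looks only at the end could wrongly discard a working gene, which is the reason for sampling at 5, 10 and 20 days.

But this group cares only about what is in the ripe seed. If a change appears and then disappears before maturity, their answer is still no. Early samples would use up fruits without affecting that answer.

My injection age is fine too, since it avoids the near-total abortion that follows injection at 20–30 days. I should still budget for losing 60% within 20 days, and add spares because ripening takes longer. I will confirm expression and keep the empty-vector fruits on the same schedule, wording my conclusion in terms of mature oil alone.

I am going ahead with one harvest at maturity.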